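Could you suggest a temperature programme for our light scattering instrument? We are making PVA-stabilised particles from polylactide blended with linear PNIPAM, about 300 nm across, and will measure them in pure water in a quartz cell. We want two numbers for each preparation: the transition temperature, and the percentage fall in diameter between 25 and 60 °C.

Start from the fact that your responsive chains aren't bonded to each other. An assembly that can come apart on heating may keep whatever arrangement it first falls into, so its size records how it was heated.

Similar blends with PLGA finish smaller after faster heating, perhaps because more globules form at once, and the difference persists in water. I suspect yours will too, in which case one leisurely scan could miss most of the shrinkage.

Use two programmes. For the reduction, go straight from 25 to 60 °C at 10 °C/min or more, settle for about 30 seconds and take five readings. For the transition, reset at 25 °C, then step by 1 °C from 30 to 36 °C, followed by 38, 40 and 60 °C. If the final sizes disagree, test continuous ramps from 0.1 °C/min upwards. Always give the reduction with the rate actually achieved.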